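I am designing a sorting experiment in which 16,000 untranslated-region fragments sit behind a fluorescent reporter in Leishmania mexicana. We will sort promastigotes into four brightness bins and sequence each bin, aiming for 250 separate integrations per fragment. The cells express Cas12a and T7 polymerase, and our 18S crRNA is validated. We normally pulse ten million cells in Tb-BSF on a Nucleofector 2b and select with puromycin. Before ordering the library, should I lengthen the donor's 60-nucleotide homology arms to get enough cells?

Leave the arms alone, because extra length is unlikely to help once the site is cut. Your large remaining gains are in delivery and cell load. Cutting gives about 25-fold, and the Lonza Basic Parasite Nucleofector kit gives roughly another 20-fold over Tb-BSF without any change of program. Your present routine would need some 600–800 cuvettes, and sorting extra cells cannot replace integrations that never happened.

1. Size the job by dividing fragments × coverage by cells per cuvette × efficiency. With the kit, 16,000 × 250 ÷ (10⁸ × 0.01) gives four cuvettes. Buy enough for eight.
2. Prepare 20 µL of water per cuvette holding 10 µg of linearized reporter donor and 10 µg of crRNA template, then heat-sterilize it.
3. Spin down 20 mL of culture at 5×10⁶/mL for each cuvette. After one Tb-BSF wash, take up these 10⁸ cells in 100 µL of kit reagent.
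4. Mix in the DNA, transfer all 120 µL to a kit cuvette, and pulse once using X-001.
5. Move each load into 20–50 mL of medium. Six hours later, add puromycin to 40 µg/mL, keeping the Cas12a construct under selection too.
6. Run one cuvette ahead of the others, since the kit's advantage comes from a single laboratory. Set up selective limiting dilutions before the cells multiply appreciably, and divide −ln(fraction of empty wells) by the input cells per well. Use this efficiency to revise the cuvette count, and measure it again for the real pool.
7. Split the culture whenever it reaches 10⁷/mL, carrying over more than four million viable transfectants.
8. Compare unsorted cells with the plasmid library by sequencing, so that you know which fragments are well represented before interpreting the bins.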